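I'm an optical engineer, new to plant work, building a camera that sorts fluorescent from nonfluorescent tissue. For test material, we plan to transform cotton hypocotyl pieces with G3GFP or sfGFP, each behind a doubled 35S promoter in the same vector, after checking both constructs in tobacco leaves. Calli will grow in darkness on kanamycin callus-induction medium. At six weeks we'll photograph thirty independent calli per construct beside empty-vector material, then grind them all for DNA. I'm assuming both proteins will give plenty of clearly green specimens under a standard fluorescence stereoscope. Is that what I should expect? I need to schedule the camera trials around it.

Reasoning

Both proteins are established GFP variants that suit ordinary blue excitation and green emission filters, and doubled 35S is a strong promoter generally active in cotton callus. The tobacco check should catch a broken construct or a coding sequence that expresses poorly in plants.

Next comes which tissue survives selection. Kanamycin favours resistant cells without guaranteeing GFP expression, so some calli will be dim, patchy or untransformed escapes. With thirty independent calli per construct, though, you can lose a fair fraction and still have plenty. Expression can also fade during prolonged culture or regeneration into plants, but you stop at six weeks, when I'd expect silencing to affect only some lines.

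Then the light has to get in and out. Chlorophyll can mask GFP in green tissue, but callus grown in darkness has very little. Cotton can brown and accumulate phenolic compounds that absorb light and fluoresce on their own. That may spoil some pieces, although strong GFP in healthy, pale callus should stand out, and your empty-vector material will show the background. The calli are small and grown in air, so oxygen for forming the fluorophore is unlikely to be limiting. Grinding comes after photography and cannot affect the images, though it does end your supply of specimens.

I see no convincing reason for either protein to fail here. I'm fairly confident you'll get plenty of clearly green calli from both, with a spread of brightness that will be useful for testing a sorter. Go ahead as planned, and put the camera trials at the six-week photography session, before the DNA extraction.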